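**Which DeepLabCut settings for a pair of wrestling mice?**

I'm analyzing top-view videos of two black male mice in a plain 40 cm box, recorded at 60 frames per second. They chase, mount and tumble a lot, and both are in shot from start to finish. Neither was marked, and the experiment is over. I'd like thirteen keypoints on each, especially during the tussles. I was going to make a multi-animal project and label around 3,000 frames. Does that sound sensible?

**Best answer**

Hold off on those 3,000 frames. Multi-animal mode sheds keypoints when it has to sort tangled bodies into individuals, and a bigger training set hardly fixes it. You will probably recover more by making the mice distinguishable and then tracking both in a **single-animal project**, which outputs every named part. In the worst tangles, that can approach twice as many correct points, though you should expect less elsewhere.

1. Run a simple multi-animal tracker with about six points per mouse. Using only two can fail.
2. Correct its identity swaps, then draw two dots per mouse onto the video, cyan for one and magenta for the other. Getting roughly three quarters of the dots right may be enough. Next time, colored tail tags will let you skip these two steps.
3. Create a new project with `multianimal=False`, using the dotted videos for training and analysis.
4. Enter 26 body parts: `cyan_snout`, `magenta_snout`, and so forth. This naming is what replaces assembly and identity linking. Never join the two mice in the skeleton.
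5. Label both mice by dot color in each frame, with lots of tussles. Work in rounds of about 200 frames and stop when held-out accuracy levels out, which may take only a few rounds.

To evaluate, annotate unseen scenes with the mice together and apart. Accept a point only if mouse and body part are right and it is close enough for your analysis. Work out correct/ground-truth (target match) and correct/predicted (prediction match). Go by target match, because the other never penalizes a gap.

Keep separate counts of misplacements, wrong parts and wrong identities, as the first two may rise. Flag teleporting points and odd body lengths. An absent mouse still gets coordinates, so remove any such intervals. If you would rather have gaps than mistakes, multi-animal mode may still suit you. This has had only limited testing, on DeepLabCut 2.2.3, so do run the evaluation.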